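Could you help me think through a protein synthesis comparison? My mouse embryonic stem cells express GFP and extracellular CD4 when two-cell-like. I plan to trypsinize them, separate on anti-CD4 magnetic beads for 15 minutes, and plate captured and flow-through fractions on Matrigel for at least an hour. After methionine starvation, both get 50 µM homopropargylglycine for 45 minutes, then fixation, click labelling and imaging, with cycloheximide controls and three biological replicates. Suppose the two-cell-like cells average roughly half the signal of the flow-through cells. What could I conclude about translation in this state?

Homopropargylglycine takes the place of methionine in newly made proteins, so the click signal reports how much protein a cell made during the 45-minute pulse. Cycloheximide defines the background that does not come from translation. The CD4 is simply a surface handle for the beads, and the extracellular portion lacks the cytoplasmic tail through which normal CD4 signals.

Only the captured cells carry the tag and bind beads, so it is reasonable to ask whether the purification itself could lower their synthesis. To explain your result, a brief attachment to a non-signalling handle would have to halve translation and keep it down through at least an hour of recovery, plus the starvation and pulse. That is very unlikely. The steps more likely to disturb translation, namely trypsinization, replating and methionine withdrawal, are shared by both fractions.

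You could therefore conclude that two-cell-like cells have substantially lower global protein synthesis than the other stem cells in the culture, at roughly half the rate per cell under your labelling conditions. Subtract the cycloheximide background, use GFP to confirm the identity of the cells you score, and calculate the ratio within each biological replicate, treating those three as your sample size. The single-cell distributions will also show whether the whole population shifts down or a subset is nearly silent. This establishes reduced translation as a feature of the state, while leaving open whether it helps cause entry into it.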